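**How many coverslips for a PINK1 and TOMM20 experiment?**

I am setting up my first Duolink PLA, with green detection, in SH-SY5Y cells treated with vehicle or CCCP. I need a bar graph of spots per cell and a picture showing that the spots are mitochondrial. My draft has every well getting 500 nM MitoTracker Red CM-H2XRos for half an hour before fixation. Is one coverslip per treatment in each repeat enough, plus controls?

**Best answer:** You need two per treatment, because that MitoTracker step can lower PLA counts. Staining everything equally may not cancel the loss, since CCCP collapses the membrane potential that drives dye uptake.

Leave one coverslip and its negative controls unstained, and load its partner alive as planned. Fix both in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, run the PLA together, and mount with DAPI.

For your graph, use only the unstained cells. Project whole-cell stacks, apply one threshold set from the negative controls, and divide spots by nuclei. For your picture, overlay single planes from the stained partner, expecting fewer spots and weak mitochondrial staining after CCCP.

Check mitochondrial content too. The stained set would ordinarily serve, but with CCCP you should use immunofluorescence on extra coverslips. If content changes, also report mean dye-free spots divided by mean content per cell.

Evidence for the loss is limited. To measure yours, image both sets identically and calculate 1 − (stained ÷ unstained spots per cell) for each treatment.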